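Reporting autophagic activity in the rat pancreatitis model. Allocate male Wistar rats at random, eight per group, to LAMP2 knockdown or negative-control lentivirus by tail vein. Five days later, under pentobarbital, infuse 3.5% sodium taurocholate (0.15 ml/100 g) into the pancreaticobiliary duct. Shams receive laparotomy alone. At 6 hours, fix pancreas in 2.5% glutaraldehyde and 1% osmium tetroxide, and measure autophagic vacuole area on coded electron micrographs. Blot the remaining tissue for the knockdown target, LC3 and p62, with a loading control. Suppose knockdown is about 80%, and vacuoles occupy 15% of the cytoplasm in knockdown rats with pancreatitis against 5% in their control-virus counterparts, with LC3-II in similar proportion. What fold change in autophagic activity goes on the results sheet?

I get threefold from 15% over 5%, but that compares standing pools, each roughly the formation rate multiplied by vacuole lifetime. LAMP2 supports autophagosome–lysosome fusion and maturation, so an 80% knockdown should lengthen that lifetime.

Could slower clearance explain the whole difference? The extra ten percentage points require a net accumulation of only about 1.7% of cytoplasm per hour over six hours, and less if vacuoles built up during the preceding five days. That is comparable to ordinary autophagic turnover, roughly one to a few percent per hour. Vacuoles normally clear within tens of minutes, and pancreatitis already slows this. If clearance took three times longer, unchanged formation would triple the pool. If it took six times longer, even halved formation could do so.

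LC3-II cannot separate these cases because it accumulates on the same membranes. Raised p62 would support a block, although it would not give a rate.

I would enter no fold change in activity. I would write “threefold greater autophagic vacuole area and LC3-II, most likely reflecting impaired clearance; flux not measured.” Degradation has probably fallen. To quantify it, I would compare LC3-II accumulation with and without a lysosomal inhibitor such as chloroquine in each group.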